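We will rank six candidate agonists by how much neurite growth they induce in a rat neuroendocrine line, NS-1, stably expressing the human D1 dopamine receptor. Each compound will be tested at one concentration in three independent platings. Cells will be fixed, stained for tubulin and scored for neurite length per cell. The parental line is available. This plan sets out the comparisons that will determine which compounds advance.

Reference condition. Vehicle in ordinary medium will not serve as the unstimulated reference. These cells make dopamine, which activates their introduced receptor and drives outgrowth before any compound is added. Candidates would be judged against cells that are already responding. We will therefore deplete dopamine with 10 µM reserpine, which inhibits this growth while leaving D1 available to agonists.

Cell preparation. Stocks may be grown, passaged and plated in 10 µM haloperidol. If they are, we will wash the wells thoroughly the day after plating, since traces of this antagonist might blunt responses. Spontaneous growth occurs after washout, so these cultures will also receive reserpine.

Conditions. Every plate will carry the following, with solvent matched across treatments:

1. Parental cells will receive no drug.
2. D1 cells will receive no drug.
3. D1 cells will receive reserpine plus vehicle, as the baseline.
4. D1 cells will receive reserpine plus 10 µM SKF81297, an agonist that restores outgrowth within 48 hours.
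5. D1 cells will receive reserpine plus each candidate.

Primary calculation. We will fix at 48 hours and average neurite length per cell over replicate wells. Within each plating, the effect will be calculated as:

Effect = length with reserpine and candidate − length with reserpine and vehicle.

We will report the mean and spread of that difference across the three platings.

Control calculations. Condition 2 minus condition 1 will give the size of the background. Condition 2 minus condition 3 will show how much reserpine removes. Condition 4 minus condition 3 will show whether the cells can respond.

Decision. If SKF81297 fails to raise outgrowth, we will examine cell health, drug stocks and any washout step, then repeat the plate. If it raises outgrowth, we will rank the candidates and advance those that consistently exceed reserpine plus vehicle.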